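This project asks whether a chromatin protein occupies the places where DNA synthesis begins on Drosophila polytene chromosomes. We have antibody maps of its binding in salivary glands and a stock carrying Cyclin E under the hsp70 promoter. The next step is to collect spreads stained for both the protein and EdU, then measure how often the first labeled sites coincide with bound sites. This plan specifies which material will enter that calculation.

**Induction.** Larvae will receive 30 minutes at 35 °C and recover at room temperature. We will avoid the conventional 37 °C because it delays and staggers S-phase entry, probably through uneven recovery of transcription. Regions copied later would then be counted as starting sites.

**Material.** Only third instars nearing pupation will be used, as their own endocycles have mostly ended. Glands will be labeled for 7–10 minutes in PBS with 4 µM EdU and fixed at once.

**Calibration.** We expect to collect 70–90 minutes after heating ends. Because support for this schedule is qualitative and comes from SuUR mutants reared at 18 °C, we will first sample at ten-minute intervals from 60 to 100 minutes, with unheated controls of the same stage. We will adopt the first time at which nearly all nuclei look early.

**Inclusion.** Overlap will be calculated for nuclei with faint general labeling, a few dozen bright decondensed sites and unlabeled compact bands. Nuclei labeled only in thick bands and the chromocenter will be excluded as probable natural late S phases. Key sites will be verified in naturally replicating glands.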